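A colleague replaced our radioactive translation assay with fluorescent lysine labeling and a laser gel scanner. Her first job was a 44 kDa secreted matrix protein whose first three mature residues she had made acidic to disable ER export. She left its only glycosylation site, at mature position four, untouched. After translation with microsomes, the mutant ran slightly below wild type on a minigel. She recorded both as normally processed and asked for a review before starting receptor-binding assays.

Most people would put the shift down to charge, since the sequon is intact. However, acidic residues between the signal cleavage site and a closely following sequon can prevent glycosylation while cleavage proceeds normally. Wild type can be glycosylated even though its export receptor binds right beside the site during translation. The mutant then runs one glycan lower, about 2–3 kDa, whichever label is used.

She should assign the bands as follows.

1. Change the acceptor asparagine to glutamine to make a glycan-free standard. Add that change to the acidic mutant to make a double mutant, and combine it with a cleavage-blocking mutation to make an uncleaved standard.
2. Translate all five constructs with microsomes, and compare each with and without proteinase K. Interpret only protected bands, because untranslocated precursor can pass for glycoprotein. A signal peptide adds about 0.11 kDa per residue.
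3. Run them side by side on a long gel until the 17 or 26 kDa marker has left it.
4. Compare positions. A mutant level with both the glycan-free standard and the double mutant, below wild type, is cleaved but unglycosylated. A mutant above its double mutant carries a glycan. If the double mutant and glycan-free standard differ, use the uncleaved standard to distinguish failed cleavage from a charge effect.
5. Digest with Endo H. Wild type should drop, an unglycosylated mutant should stay put, and a mutant that drops was glycosylated.

If the glycan is missing, her mutation has changed two things. She should confirm that the glycan-free standard still binds and is secreted, then compare it with the double mutant to test the motif.

The evidence for this loss comes from one protein and one substitution in vitro, and other labs' results are mixed. Some acidic mutants keep their glycan, so her notebook entry should wait for these controls.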